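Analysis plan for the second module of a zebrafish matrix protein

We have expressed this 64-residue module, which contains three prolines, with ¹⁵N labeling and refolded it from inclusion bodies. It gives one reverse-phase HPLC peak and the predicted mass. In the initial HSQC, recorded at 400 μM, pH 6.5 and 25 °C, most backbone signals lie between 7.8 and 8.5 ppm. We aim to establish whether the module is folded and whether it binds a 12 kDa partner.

No change to the refolding protocol or construct will be made until aggregation has been tested. When folded molecules cluster, slow tumbling erases their dispersed core signals, leaving flexible segments and any unfolded minority to dominate the spectrum. Our HPLC and mass checks would normally miss such noncovalent particles.

1. We will count backbone peaks against an expected 60, which is 64 residues minus three prolines minus one. A large deficit will suggest broadening, with allowance for overlap.
2. We will repeat the HSQC at about 20 μM. Signal-to-noise follows concentration times the square root of the scan number, so fully offsetting this dilution would take 400 times the scans. We will begin with overnight runs and inspect contours near the noise.
3. We will add CHAPS to the dilute sample at 2, 5 and 10 mM, maintaining pH 6.5 and 25 °C. This combined treatment is the central test. The concentrations rest on limited experience and may need adjusting.
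4. We will tabulate dispersed and total peaks and adopt the mildest condition approaching 60. Light scattering will provide a separate check of particle size.

If many dispersed peaks emerge, we will classify the module as probably folded but prone to aggregation, and retain the batch. Persistent strong central peaks may reflect remaining aggregates. If an almost complete, sharp set stays clustered throughout, we will investigate disulfide scrambling, absent cofactors and domain boundaries. Dispersion will not be treated as proof of native disulfides.

Because CHAPS might interfere with the interaction, a negative result in it will count as inconclusive. We will observe the ¹⁵N-labeled partner in detergent-free buffer before and after adding a slight excess of unlabeled module. Both shifts and intensities will be measured, since attachment to an aggregate can erase peaks. Specificity will be assessed with a nonbinding control module and by comparing affinities of constructs containing and lacking module two.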